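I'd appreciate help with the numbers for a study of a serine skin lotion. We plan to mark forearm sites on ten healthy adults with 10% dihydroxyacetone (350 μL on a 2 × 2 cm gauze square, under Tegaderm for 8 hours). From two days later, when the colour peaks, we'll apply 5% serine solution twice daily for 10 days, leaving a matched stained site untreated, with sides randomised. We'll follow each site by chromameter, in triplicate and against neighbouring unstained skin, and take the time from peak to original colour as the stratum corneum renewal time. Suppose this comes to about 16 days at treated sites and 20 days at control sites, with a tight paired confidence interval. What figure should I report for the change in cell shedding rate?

The conversion depends on fading reflecting the loss of stained cells, so I considered whether serine could remove the colour chemically. It would need to destroy a substantial share of the pigment to gain four days. The stain consists of melanoidins bound to skin protein, and serine is neither a bleach nor likely to cleave them. With free dihydroxyacetone it would make more colour, and little of that should remain after two days. This explanation is unlikely.

Your control is untreated, so the comparison also includes twice-daily wetting and application. Gentle application probably contributes little, and any cells it removes are still being shed, but you would need a vehicle control to credit serine alone.

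For the same thickness of stained stratum corneum, shedding rate is inversely proportional to renewal time. The rate ratio is therefore 20/16 = 1.25. Report an estimated 25% increase in mean shedding rate with the serine solution versus no treatment, corresponding to a 20% (four-day) shorter renewal time. Calculate the interval from each participant's log ratio of control to treated time, and state that the figure averages over the whole fading period, including the days after dosing ended.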